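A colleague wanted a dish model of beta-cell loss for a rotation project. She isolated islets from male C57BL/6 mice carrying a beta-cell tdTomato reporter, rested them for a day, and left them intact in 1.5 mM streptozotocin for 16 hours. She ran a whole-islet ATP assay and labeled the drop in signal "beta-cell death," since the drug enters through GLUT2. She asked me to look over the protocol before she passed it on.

That label is unsafe. Expect 1.5 mM to kill nearly everything, non-beta cells included, despite the GLUT2 argument. Selective loss is likelier near 1 mM, and ATP cannot distinguish the two outcomes. Those doses rest on one laboratory's work, so she should test vehicle, 0.5, 1.0 and 1.5 mM herself. She should pool dispersed islets with their medium and run flow cytometry with a viability dye. For each cell type, she should divide its living percentage of all cells, dead included, by the vehicle value. A usable dose lowers the beta ratio while the non-beta ratio stays near one.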